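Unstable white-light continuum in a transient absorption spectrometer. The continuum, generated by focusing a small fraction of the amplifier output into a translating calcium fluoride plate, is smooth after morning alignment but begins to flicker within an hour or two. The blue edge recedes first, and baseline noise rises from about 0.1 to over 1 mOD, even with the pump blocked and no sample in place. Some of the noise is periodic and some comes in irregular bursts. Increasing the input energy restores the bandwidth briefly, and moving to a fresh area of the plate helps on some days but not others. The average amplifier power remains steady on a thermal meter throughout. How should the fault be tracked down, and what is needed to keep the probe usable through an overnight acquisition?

The likeliest cause is warm-up drift in compression or pointing, which lowers the focused intensity without changing average power. Plate damage comes next, and raising the energy accelerates it. Periodic noise probably comes from the translation, while bursts suggest damaged spots, air currents or operation near threshold.

When it next degrades, record single-shot spectra alongside plate position and a photodiode sampling after the input iris. Check beam position on two irises, then adjust only the compressor. Recovery on recentring indicates pointing, recovery on recompression indicates chirp, and recovery only on fresh material indicates damage. Noise locked to the plate cycle means wobble, turnaround pauses or a damaged track, and changing the translation speed will confirm the link. If the photodiode fluctuates even with the iris open, check amplifier seeding, Pockels cell timing and chiller cycling.

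For overnight work, warm up for two hours before aligning and enclose the path. Use a stable single filament, typically around 1 µJ or less at 800 nm with a 100 mm lens, comfortably below multiple filamentation. Move the plate continuously in two dimensions without rotating its axes, and optimise the polarisation.

Add a reference channel, reject bad shots and save many short scans separately. If you don't need wavelengths below about 450 nm, switch to sapphire, which is much more forgiving.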